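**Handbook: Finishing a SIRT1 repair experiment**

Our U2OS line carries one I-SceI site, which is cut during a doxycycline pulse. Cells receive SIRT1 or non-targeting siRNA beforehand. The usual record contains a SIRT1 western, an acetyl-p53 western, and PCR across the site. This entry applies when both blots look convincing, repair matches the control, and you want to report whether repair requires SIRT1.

1. Hold the conclusion until you have examined the break itself. A pool too small to keep p53 deacetylated may still supply one site.
2. Collect chromatin before the pulse, at its end, and 4, 16, and 24 hours later. Adjust these times to recruitment in transfected controls, since transfection may shift it. Keep the late samples, because knockdown may merely delay arrival.
3. Immunoprecipitate SIRT1 and H4K16ac, with IgG and total histone controls. These show whether the enzyme is present and working.
4. Amplify beside the cut, so broken molecules count, and at a distant locus. Confirm similar cutting, since fewer breaks would mimic lower recruitment.
5. Subtract IgG from percent input. Divide knockdown SIRT1 by control SIRT1 wherever the control clearly exceeds background. Normalize H4K16ac to histone, so nucleosome loss is not mistaken for deacetylation.
6. Read both curves together. Dispensability requires SIRT1 near background and acetylation elevated throughout. If SIRT1 arrives, write, "Repair was unchanged at the depletion achieved, and the requirement remains unresolved." Then repeat these checks with a knockout or degron.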